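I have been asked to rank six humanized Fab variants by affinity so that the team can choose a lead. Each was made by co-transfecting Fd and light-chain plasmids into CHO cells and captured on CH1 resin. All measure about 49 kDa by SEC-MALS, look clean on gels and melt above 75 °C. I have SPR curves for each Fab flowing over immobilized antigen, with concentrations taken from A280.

My fitted association rates depend on the concentration of real Fab, and nothing here measures that. Certain humanized heavy chains evade BiP retention and are secreted as disulfide-linked homodimers despite co-transfected light chain. Fd–Fd would give the same capture, size, bands and melting point, and probably would not bind. If half a sample were inactive dimer, its on-rate would appear halved and its KD doubled. Because susceptibility depends on sequence, the ranking could change.

I will first calculate Fd–light, Fd–Fd and light–light masses for each variant, subtracting 2 Da per disulfide and allowing for modifications, then request non-reduced intact LC-MS on all six.

Wherever Fd–Fd appears, I need the calibrated molar Fd:light ratio, R, from resolved reduced chains. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1), so I can multiply total molar concentration by 2/(R+1) and refit. For close contenders, I will ask for fresh preparations with more light-chain plasmid and recheck mass and binding.

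Meanwhile, I can compare off-rates, which do not depend on concentration.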